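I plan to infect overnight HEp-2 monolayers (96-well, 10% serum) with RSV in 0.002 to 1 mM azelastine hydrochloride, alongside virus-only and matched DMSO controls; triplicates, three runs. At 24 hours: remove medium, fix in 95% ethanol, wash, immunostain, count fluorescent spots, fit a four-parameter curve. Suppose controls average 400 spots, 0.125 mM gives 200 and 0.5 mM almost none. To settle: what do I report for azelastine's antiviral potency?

A fluorescent spot requires a cell that became infected, survived to make antigen and stayed attached through staining. Anything that breaks this chain lowers the count, so each addition and handling step needs examining.

DMSO could harm cells at the upper doses, depending on the stock, but the matched controls cover that. Ethanol fixation and antibody staining are common to all wells and should leave little drug to interfere with detection. Serum binds some azelastine and lowers its free concentration, but cannot be relied on for protection at these doses.

The serious problem is azelastine itself. It is a lipophilic amine that accumulates in lysosomes and partitions into membranes, and such compounds commonly injure cultured cells at tens of micromolar over a day. The apparent midpoint here is 125 µM, and near-complete suppression takes 500 µM. Substantial toxicity is likely at the first concentration, and destruction of much of the monolayer at the second. Removing the medium and washing then carry off rounded or dead cells, leaving a dark well that looks exactly like a protected one. Losing or disabling half the cells would explain the entire fall from 400 to 200 spots, which is quite plausible at this dose. Neither control contains drug, so neither can reveal it, and toxicity would also give a smooth, reproducible four-parameter curve.

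No antiviral potency should be reported from these data. The defensible statement is that spot counts halved at about 0.125 mM, probably largely through cytotoxicity. Uninfected cells should receive the same dilution series for 24 hours in the same serum, with a viability assay to establish the CC50, and nuclei should be counted in the stained infected wells. An antiviral EC50 is justified only if infection falls at concentrations that leave the monolayer intact and healthy, ideally around tenfold or more below the CC50.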